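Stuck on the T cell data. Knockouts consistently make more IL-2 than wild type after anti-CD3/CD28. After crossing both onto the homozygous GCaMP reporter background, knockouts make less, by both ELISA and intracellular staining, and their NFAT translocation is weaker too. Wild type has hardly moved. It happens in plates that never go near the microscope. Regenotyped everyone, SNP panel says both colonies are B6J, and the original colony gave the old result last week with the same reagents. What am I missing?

My bet is GCaMP itself. It buffers calcium even in the dark, and if the knockout depends more heavily on calcium signalling, homozygous expression could cut its NFAT activation and IL-2 while sparing wild type. Less likely are an insertion effect or a linked variant the SNP panel misses.

Compare littermates of both genotypes with zero, one and two reporter copies, measuring IL-2 and Indo-1 calcium flux. Meanwhile, blot for GCaMP in case knockouts express more, and titrate ionomycin with PMA. Rescue would point to calcium.

To separate protein from locus, transduce original colony cells with GCaMP or GFP. If only GCaMP reproduces the reversal, use heterozygotes if they retain the phenotype, or lightly load original colony cells with Fura-2.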